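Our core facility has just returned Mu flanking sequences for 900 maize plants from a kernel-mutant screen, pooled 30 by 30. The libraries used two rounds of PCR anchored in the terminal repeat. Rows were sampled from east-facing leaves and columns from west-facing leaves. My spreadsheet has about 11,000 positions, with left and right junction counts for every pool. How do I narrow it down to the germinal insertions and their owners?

Most people would start by keeping positions with both junctions, a nine-base duplication and enough reads to look heterozygous. That throws away many true insertions. Junction-specific amplification spreads counts over hundreds of times, swamping genotype, and can erase one end altogether. What remains dependable is that an insertion recovered from one pool is usually recovered comparably from its other pool.

Put left and right junctions on a common coordinate and total them, regarding a second end as a bonus. Merge positions within about three bases only if they share pools. Multiply each count by (mean pool total)/(its pool's total). Look at background in unrelated pools and place your threshold just above it.

Now retain positions detected in exactly one row and one column, which identifies the owner. A somatic event should not reach both east and west leaves. Do not insist on closely matching counts, since tenfold gaps happen. Put ubiquitous positions aside as ancestral, and genotype other shared ones. Row counts plotted against column counts should correlate, but only progeny can confirm transmission.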